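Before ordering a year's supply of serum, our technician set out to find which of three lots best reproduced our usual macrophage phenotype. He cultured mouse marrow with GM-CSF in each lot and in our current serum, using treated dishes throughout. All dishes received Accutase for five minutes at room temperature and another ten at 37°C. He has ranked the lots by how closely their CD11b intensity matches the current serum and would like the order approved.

The ten minutes at 37°C are what need attention. GM-CSF macrophages grip treated plastic so firmly that warming seems sensible, but this digestion removes part of their CD11b signal, probably by cleaving the protein. Cells raised in different sera need not lose the same share, so a uniform protocol does not protect the ranking.

I would hold the order and repeat the harvest. After rinsing with PBS free of calcium and magnesium, he should give each 10 cm dish 4 mL of room-temperature Accutase for ten minutes on the bench. When the timer rings, he should move the released cells into cold medium containing 10% serum, gently scrape the rest into cold PBS, and combine them. Plenty will need scraping, and he must resist waiting for them to lift. He can then wash and stain, including a viability dye.

Support for these conditions comes from few replicates, so each serum also deserves a companion dish scraped after 15 minutes in EDTA on ice. If live-cell CD11b agrees between harvests within replicate variation, he can rank the lots. If Accutase reads lower, he should shorten the exposure or use EDTA.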